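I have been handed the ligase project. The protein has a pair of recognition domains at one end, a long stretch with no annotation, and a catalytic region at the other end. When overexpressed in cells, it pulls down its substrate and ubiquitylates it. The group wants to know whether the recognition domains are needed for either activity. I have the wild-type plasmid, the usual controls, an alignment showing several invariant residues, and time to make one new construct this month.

What would a blank lane tell me? If I mutate the invariant residues, the damaged domains stay attached, and they could misfold or obstruct an enzyme that would work without them. If I keep only the catalytic region, I also lose the unannotated stretch, which might bind the substrate. Either design could make dispensable domains look essential.

So my one construct will lack both recognition domains and nothing else. I will cut at the edge of the predicted fold and keep the whole linker.

I need two readouts: co-immunoprecipitation for binding, and a tagged-ubiquitin pulldown blotted for substrate for modification. Wild type, empty vector and the inactive RING mutant go alongside, since endogenous ligases add background.

If activity survives at comparable expression, I can call the domains dispensable for this substrate under these conditions. If it disappears, I must try other boundaries and check self-ubiquitylation before claiming a requirement.

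Point mutants can follow. The evidence on how often they mislead is thin, so I will run mine beside the deletion, and trust a working deletion if they disagree.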